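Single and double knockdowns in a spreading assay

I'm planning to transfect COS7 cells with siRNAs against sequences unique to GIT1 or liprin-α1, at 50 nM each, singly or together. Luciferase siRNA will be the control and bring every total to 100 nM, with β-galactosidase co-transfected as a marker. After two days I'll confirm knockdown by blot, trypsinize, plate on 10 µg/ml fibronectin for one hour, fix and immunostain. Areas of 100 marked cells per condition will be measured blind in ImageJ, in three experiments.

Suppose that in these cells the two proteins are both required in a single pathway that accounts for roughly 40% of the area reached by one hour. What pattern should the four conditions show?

Both single knockdowns and the double knockdown should reduce spreading by about the same amount. With the luciferase control set at 100%, expect roughly 60% for GIT1 siRNA, 60% for liprin-α1 siRNA and 60% for the two together.

If each protein is required for the same pathway, removing either one eliminates that pathway's contribution. Removing the second has nothing further to take away, and the remaining area comes from other mechanisms. Independent effects of this size would instead leave roughly 36% in the double knockdown if they multiplied, or 20% if they added. With incomplete depletion, the singles may sit somewhat above 60% and the double a little closer to it.

Could either siRNA also lower GIT2 or the other protein, so that the effect is attributed wrongly? That would require cross-silencing, or a partner that is unstable on its own. The sequences are unique to their targets, making silencing of GIT2 unlikely, and binding alone is no reason to expect one protein to disappear with the other. Your blots for GIT1 and liprin-α1 would also reveal such a loss between those two, so this does not alter the prediction.

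Each specific siRNA stays at 50 nM and every total at 100 nM, making the conditions directly comparable. Using the three experiment means as replicates, you should see three similarly reduced groups, with no substantial extra loss in the double knockdown.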